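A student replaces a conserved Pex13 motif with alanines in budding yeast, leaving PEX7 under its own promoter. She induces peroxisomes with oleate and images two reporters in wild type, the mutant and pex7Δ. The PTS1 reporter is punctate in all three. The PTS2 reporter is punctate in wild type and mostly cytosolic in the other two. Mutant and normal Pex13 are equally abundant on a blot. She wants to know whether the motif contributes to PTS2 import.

**Question 1. When can imaging at native expression give the wrong answer about a motif, and is this such a case?**

It can mislead when a mutant looks normal. Pex7 is a reusable carrier, and cells may have enough to spare that cargo keeps arriving even when transport is impaired. A normal-looking mutant therefore needs retesting with Pex7 lowered to a level that still supports wild-type import. This student's mutant, however, already leaves most of its PTS2 reporter in the cytosol. Spare carrier has not concealed the defect, so she can use the strains she has without depleting anything.

**Question 2. How should she analyse her experiment?**

She should use images from independent cultures, induced identically and acquired with the same unsaturated settings. First she subtracts background and outlines peroxisomes in the PTS1 channel, which marks them in every strain. Next she divides mean peroxisomal fluorescence by mean cytosolic fluorescence for each reporter in each cell. She then averages within each culture and compares mutant with wild type, showing the variation between cultures. The pex7Δ strain supplies the PTS2 ratio expected without import. Finally she checks that the PTS1 ratio really is normal, since a fall in both ratios would suggest a general import problem.

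**Question 3. What may she conclude if the ratios agree with what she sees?**

She may report that the motif is needed for efficient PTS2 import at native Pex7 levels. Normal PTS1 import argues against a general failure of the machinery, and the blot argues against a simple shortage of Pex13. The images do not reveal whether Pex7 enters poorly or fails to return to the cytosol. Locating the carrier would help with that separate question, but her conclusion that the motif contributes stands without it.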